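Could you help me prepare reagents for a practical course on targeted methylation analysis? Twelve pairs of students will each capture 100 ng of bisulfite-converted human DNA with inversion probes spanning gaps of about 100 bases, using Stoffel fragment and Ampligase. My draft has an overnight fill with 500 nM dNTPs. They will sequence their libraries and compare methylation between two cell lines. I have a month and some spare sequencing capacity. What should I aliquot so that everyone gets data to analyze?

Most organizers would make a generous master mix and approve it once it yields plenty of library. But empty circles count toward that yield, and in this reaction 500 nM dNTPs can leave a smaller share of reads with inserts than 5–50 nM, sometimes none. Labs differ on this, so rehearse before you aliquot.

1. Draft the course recipe with 50 nM dNTPs in 25 µL and a 16-hour fill at 50 °C.
2. Capture the course DNA in duplicate at 5, 50 and 500 nM, and sequence all six libraries.
3. Score reads with fewer than five bases between the probe arms as empty. At equal depth, compare insert fraction, unique on-target molecules and target coverage.
4. Adopt the lower level if it wins, or keep 500 nM if it does as well. If only insert fraction improves, try size selection. If everything is poor, redesign the probes.

Keep the overnight slot and the full 100 ng, since a two-hour fill or 10 ng input can each cost over half the insert fraction. Then aliquot the winning recipe and build the exercise around well-covered targets.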